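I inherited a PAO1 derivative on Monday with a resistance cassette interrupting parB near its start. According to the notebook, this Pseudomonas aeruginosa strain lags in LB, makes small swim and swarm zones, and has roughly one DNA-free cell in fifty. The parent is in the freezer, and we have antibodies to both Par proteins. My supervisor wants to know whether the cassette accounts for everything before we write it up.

Most people would supply a good copy, check the Western, and expect the empty cells to disappear. I cannot rely on that. Plasmids can overproduce ParB even uninduced, and a single-crossover integrant can show normal-looking ParA and ParB while segregation and motility stay defective. The proteins stabilize each other, so a small imbalance or altered timing may matter, although the cause is unknown. My main test will be putting the native locus back.

First, I will clone the wild-type region, with homology on both sides of the cassette, into a sacB suicide vector. I will save the integrant as an intermediate and expect it to look sick.

Second, I will select the next crossover on sucrose. PCR and sequencing must show that the backbone, duplication and cassette have all gone.

Third, I will grow parent, mutant, integrant and revertant in one batch of medium and sample at the same phase. Stationary phase and minimal medium can each roughly double the mutant's anucleate fraction.

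Fourth, I will count about 1,000 cells to see the defect and at least 5,000 to support full rescue. With none empty among N, the 95% upper bound is about 3/N, or 0.06% for 5,000. Growth, swimming and swarming each get their own assay, because faster growth alone does not establish rescue.

Fifth, I will blot both partners and use immunofluorescence to look for the two to four symmetrical ParB foci typical of growing wild-type cells.

A recovered revertant maps the defects to the replaced region, whatever the integrant does. A verified revertant that stays defective would send me looking for secondary mutations. Repair cannot exclude effects on neighbors or on ParA, which a parB null also loses, so I will compare a partial deletion retaining ParB's first 90 residues, which should preserve ParA.

The integrant warning rests on an unquantified observation with one allele in one background. Mine might improve partly, and scoring it alongside the others will tell me.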